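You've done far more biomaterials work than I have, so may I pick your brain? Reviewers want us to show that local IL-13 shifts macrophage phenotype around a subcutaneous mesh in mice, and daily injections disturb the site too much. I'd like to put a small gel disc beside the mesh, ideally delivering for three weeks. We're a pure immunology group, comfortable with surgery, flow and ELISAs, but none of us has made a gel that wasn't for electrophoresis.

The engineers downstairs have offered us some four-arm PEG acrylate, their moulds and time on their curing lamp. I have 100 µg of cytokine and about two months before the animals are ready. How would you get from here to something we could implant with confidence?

I'd give the gel a month to prove itself and order osmotic pumps as a fallback. Make and wash blank discs, then load them. Curing dilute cytokine into PEG acrylate can cost you nearly all of it, probably because radicals damage it or attach it to the network. IL-13 is only about 13 kDa, so once soaked in, most will probably leave plain PEG within days. A negatively charged gel can stretch release of positively charged cytokines to weeks, though you'll need to confirm that for IL-13.

Ask the engineers for discs 5 mm across and 1 mm thick, at 10% and 20% PEG with 0.05% LAP photoinitiator, with and without 5% w/v 3-sulfopropyl acrylate potassium salt to supply the charge. Start with two to five minutes at 365 nm and 5 to 10 mW/cm². Filter sterilise the precursor and wash the discs for five days, expecting the charged ones to swell more. Partly dry them in the hood, then let each absorb 1 µg of IL-13 in 5 to 10 µL overnight at 4 °C, with 0.1% mouse albumin. Include a version containing about 1% thiolated or methacrylated heparin, which may also slow release.

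Allow 20 µg for development and start by week two. Keep three discs per formulation at 37 °C, each in 0.5 mL PBS with 0.1% BSA, replacing it for ELISA at six hours, days one and three, then twice weekly. Test early and late samples on bone marrow macrophages for Arg1 or CD206 against fresh IL-13. I'd implant only if third-week samples are active and the discs pass an endotoxin test.

Otherwise, use a four-week pump with its catheter anchored beside the mesh. A 100 µL pump filled at 50 µg/mL delivers roughly 130 ng daily for about 5 µg per mouse. Treat that as a pilot dose, and check stability at 37 °C alongside your discs.

If you can get a few mice early, pilot for a week before committing the cohort. Compare against mesh plus a blank disc or vehicle pump, since either recruits macrophages itself, and save tissue for histology, because flow can dilute out a very local effect.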